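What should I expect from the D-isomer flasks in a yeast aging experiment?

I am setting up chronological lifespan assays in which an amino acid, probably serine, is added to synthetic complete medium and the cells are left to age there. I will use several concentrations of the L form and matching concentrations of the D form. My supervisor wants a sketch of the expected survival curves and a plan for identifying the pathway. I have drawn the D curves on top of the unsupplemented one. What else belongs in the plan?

Redraw the high-dose D curves between the other two. For serine added at inoculation with 2% glucose, expect L > D ≈ untreated at 5 mM, but L > D > untreated at 10–30 mM. The D benefit levels off from about 10 mM, while the L benefit keeps rising. Being unable to feed the usual pathway does not make a compound inactive.

Build the plan around that dose dependence. Age replicate cultures with each isomer at 5, 10, 20 and 30 mM, always beside untreated cultures. At each dose, compare mean lifespans with confidence intervals. L minus untreated measures the whole benefit, D minus untreated measures the control's own activity, and L minus D measures the advantage specific to the L form. Treating D as zero would shrink your estimate of the whole benefit.

Next, try rescuing a serine biosynthesis mutant with D-serine in dropout medium. Expect no growth, even at doses that prolong survival. That rules out nutritional replacement, but not degradation or other activity.

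Assay both pH and acetic acid, because L-serine can lessen acidification without lowering acetic acid. An unchanged pH will not clear your control, since D-serine at 10 mM can extend life without shifting it.

Then test pathway mutants where only L works, and repeat higher up. The benefit at 5 mM needs the one-carbon genes SHM1, SHM2 and MTD1. It also needs the putative mitochondrial serine transporter FSF1, a dependence you would miss at 30 mM. Give each mutant its own untreated baseline, as some already live longer, and confirm that it still responds to glucose restriction.

These expectations rest on one auxotrophic strain in one medium, and D-serine's mechanism is unknown. Use an osmolarity-matched control to examine osmotic effects, and find the threshold again for other strains, amino acids or media.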